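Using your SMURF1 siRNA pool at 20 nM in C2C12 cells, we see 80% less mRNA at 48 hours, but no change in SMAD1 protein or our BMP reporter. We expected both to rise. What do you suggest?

An 80% drop in mRNA shows the pool is working. Most likely, SMURF1 isn't limiting under your assay conditions. I'd check these in order:

1. BMP stimulation may be too low or saturating. SMURF1 preferentially targets activated SMAD1, so total SMAD1 often barely moves. Reduce serum to 0.5% for 4 to 6 hours, titrate BMP2 from 0 to 100 ng/mL, and read the reporter after 16 hours, looking for a difference at submaximal doses.

2. SMURF1 protein may persist. Blot at 48 and 72 hours against a non-targeting control. If it remains, retransfect at 48 hours and assay at 96, keeping cells below about 70% confluence to avoid differentiation.

3. SMURF2 may be compensating. Compare single and double knockdowns at 10 to 20 nM per pool, equalizing total siRNA with the control.

The quickest way to separate these is one experiment with control, SMURF1, SMURF2 and double knockdowns. At 72 hours, pulse with 25 ng/mL BMP2 for an hour, wash, and collect at 0, 1, 2 and 4 hours. Blot for phospho-SMAD1/5, total SMAD1 and SMURF1. Slower loss of phospho-SMAD counts as an effect even if total SMAD1 stays flat.

If nothing changes despite protein loss, measure Id1 mRNA, since stable luciferase can hide transient differences. Your fallback is a CRISPR knockout, as a little residual ligase may be enough.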